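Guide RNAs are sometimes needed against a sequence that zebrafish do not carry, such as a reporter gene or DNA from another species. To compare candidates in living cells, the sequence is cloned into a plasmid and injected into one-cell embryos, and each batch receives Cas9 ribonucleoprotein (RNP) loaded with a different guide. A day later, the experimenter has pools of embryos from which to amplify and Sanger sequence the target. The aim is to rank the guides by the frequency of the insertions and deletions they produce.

Much of an injected plasmid appears to remain in the cytoplasm, whereas cutting and repair take place mainly in nuclei. If a fraction f of amplifiable plasmid is nuclear and the rest is unedited, a whole-embryo lysate shows f times the nuclear editing. Active guides can therefore look inactive. Washing cannot remove copies inside cells, so **isolate nuclei before extracting DNA**, and use about twice the RNP dose used for genomic targets.

Work ice-cold in steps 2–5, centrifuging at 4°C.

1. Inject 10 pg of plasmid into the one-cell cytoplasm, then about 3 fmol of RNP into the yolk. Separate injections prevent cutting in the needle.
2. Dechorionate 20 embryos at 24 hours. Wash three times in 1 mL of buffer (125 mM NaCl, 5 mM MgCl₂, 100 mM glycine, 20 mM HEPES, pH 7.6).
3. Homogenize with a micropestle in 20 µL of buffer.
4. Centrifuge for 8 minutes at 10,000 × g, saving the supernatant.
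5. Resuspend the pellet in 200 µL of buffer, underlay with 200 µL of 1 M sucrose in PBS, and centrifuge for 8 minutes at 5,000 × g. Repeat once with the pellet.
6. Bring the nuclei to 400 µL with 10 mM Tris-HCl (pH 8), 0.1 mM EDTA, 0.2% Triton X-100 and 200 µg/mL proteinase K.
7. Incubate for 2–3 hours at 55°C, mixing occasionally, then for 10 minutes at 95°C.
8. Amplify about 600 bp with backbone-specific primers, using 3 µL per 30 µL PCR. Analyze traces with TIDE, because ICE can miss rare indels.

The evidence is limited, and f is unknown. As a check, clone an endogenous target with a proven guide and measure plasmid and genome from the same nuclei, expecting somewhat less plasmid editing. Editing confined to the genome suggests cytoplasmic carryover or too little RNP. The saved supernatant shows whether edited copies were enriched. Compare guides at equal doses, lowering the dose if all saturate.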